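It is easy to misread jumbled retinal layers as proof that photoreceptors need a deleted gene to stay organised. If the mouse carries the 12-kb Crx-Cre driver, the gene is also lost from pigment epithelium and some brain regions, and the additional loss is probably responsible.

Altered growth in fly larvae invites a similar slip. The driver VGAT-Gal4, nominally confined to GABA-releasing neurons, also acts in insulin-producing cells, so a size effect may belong to them. In each case, one label conceals several populations whose properties get pooled.

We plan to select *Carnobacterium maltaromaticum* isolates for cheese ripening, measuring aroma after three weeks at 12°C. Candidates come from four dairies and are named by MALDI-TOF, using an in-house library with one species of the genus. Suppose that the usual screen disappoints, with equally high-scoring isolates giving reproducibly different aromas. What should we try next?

One matching rule defines this group, and it may gather in relatives that it was never tested against. Like the drivers, the spectrum could be selecting more than its name implies, so that species differences pass for strain variation.

In *Streptobacillus*, a relative at about 89% genome identity can score 2.0 or more and satisfy both diagnostic PCRs, despite low scores for distant species. Only the genus is then established. Evidence across laboratories is mixed, and our isolates may truly be one species, so check before changing the screen.

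1. Relabel the isolates "*Carnobacterium* sp."
2. Compare near-complete 16S and housekeeping gene sequences from each aroma group with type strains.
3. Decide uncertain cases by average nucleotide identity in both directions, with a 95–96% boundary.
4. Add confirmed spectra, and verify that the nearest relatives separate in a dendrogram before resuming routine naming.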